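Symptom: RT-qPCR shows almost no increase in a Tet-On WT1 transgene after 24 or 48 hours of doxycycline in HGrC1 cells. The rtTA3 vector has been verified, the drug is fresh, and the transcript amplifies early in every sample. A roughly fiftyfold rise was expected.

Fold change stays near one when a promoter is already on. HGrC1 retains tTA from its Tet-Off immortalization, which drives Tet promoters without doxycycline, so switching to rtTA3 probably adds little. Check the host's derivation and inspect untreated ΔCt (transgene Ct minus reference Ct) before normalizing. Confirm the explanation in parental cells using a Tet reporter without rtTA, looking for strong signal that doxycycline suppresses. If confirmed, treat the vector as constitutive and use identically selected fluorescent-protein-only controls. For timed expression, choose cumate regulation or a tTA-free host.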